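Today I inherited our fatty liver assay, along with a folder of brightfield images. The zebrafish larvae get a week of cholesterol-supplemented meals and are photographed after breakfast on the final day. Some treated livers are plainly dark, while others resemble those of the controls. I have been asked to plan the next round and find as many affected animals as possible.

Most people would begin by raising the cholesterol, and I was tempted too. Yet even a doubled dose leaves many freshly fed larvae with clear livers. Skipping a single day of meals gains little either. What I need is a fast of about 48 hours, because opacity keeps developing through the second day and can reveal the quarter to a third of responders that earlier scoring misses.

I will therefore use 4% cholesterol by weight, twice a day from day 5. After the morning meal on day 12, treated larvae and plain-food siblings go into clean water, and they get nothing until I anesthetize and image them on day 14. With illumination, exposure and white balance unchanged throughout, I can support my scores with the ratio of mean liver gray to nearby muscle gray, which falls as opacity rises.

I must see clear controls, since starvation also causes steatosis, and I will verify lipid by staining. The evidence for this schedule is slim, so I will photograph some individuals daily during the fast. Going longer has no established benefit. I will record the result as steatosis associated with a 48-hour fast.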